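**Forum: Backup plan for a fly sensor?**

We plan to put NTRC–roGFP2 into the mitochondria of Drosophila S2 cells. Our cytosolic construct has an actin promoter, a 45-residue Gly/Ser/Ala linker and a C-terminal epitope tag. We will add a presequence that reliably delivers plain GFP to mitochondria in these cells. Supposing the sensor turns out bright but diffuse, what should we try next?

**Best answer.** Most people would blame the presequence, but yours already works in these cells.

What changes is the load it carries across the membranes. Delivery depends on the passenger and the transport conditions as well as the label. Botanists meet this when unlit leaf cells leave a correctly addressed protein in the chloroplast's fluid instead of its membranes, probably through lack of a proton gradient.

Bright, diffuse fluorescence would mean your sensor is made but undelivered. You could waste weeks swapping signals, or wrongly decide that it cannot work in fly mitochondria.

Try shortening the linker first. With 45 residues this fusion fails to accumulate in human mitochondria or plant chloroplasts, whereas with 30 it reaches both and keeps its NADPH response. The mechanism is unknown, so in flies this is only a good lead. Make a 30-residue version with the same presequence, and image both against a mitochondrial marker. If the linker is responsible, only the short version should overlap. Confirm that it responds to NADPH supply before using it.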